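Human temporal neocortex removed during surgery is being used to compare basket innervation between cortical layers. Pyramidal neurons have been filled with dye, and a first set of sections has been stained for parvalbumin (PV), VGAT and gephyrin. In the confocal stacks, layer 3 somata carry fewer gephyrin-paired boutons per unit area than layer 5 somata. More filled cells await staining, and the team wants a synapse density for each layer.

A quick conclusion that layer 3 has fewer synapses could mistake a difference in gephyrin for a difference in innervation.

Suppose a soma receives N PV synapses, of which a fraction p holds detectable gephyrin. Ignoring chance overlaps, the paired count is G = pN. The ratio between layers is then G₃/G₅ = (p₃/p₅)(N₃/N₅), which gives the synapse ratio only if p is equal in both.

That cannot be assumed. In mouse neocortex, p is roughly two thirds to four fifths, varies widely between cells and is lower for small boutons. A layer with smaller boutons could therefore appear less innervated.

Counting every touching bouton gives A = N + B, where B is the number of bystanders. Neither count isolates N, so we need evidence of a synapse that does not depend on gephyrin. Receptors supply it.

1. Stain filled cells for PV, VGAT and GABA-A receptor α1, with gephyrin in a fifth channel.
2. Reconstruct each soma and mark all touching PV/VGAT boutons with gephyrin hidden. Vary the size cutoff, since a strict one restores the bias against small boutons.
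3. Accept contacts with α1 between bouton and soma. Choose distance limits against controls in which the receptor channel is shifted. This count estimates N.
4. Inspect every plane of each contact and record gephyrin as detected or undetected. This estimates p.
5. Report appositions, confirmed synapses and p for each cell and donor. Divide confirmed synapses by somatic area to compare layers.

Do not tune thresholds towards complete colocalisation. Strong dendritic gephyrin at the same depth argues against staining failure.

The mouse evidence is thin and laboratories report mixed results, so its fraction cannot serve as a human correction factor. Validate the confocal rule in this tissue by examining some negative contacts with array tomography or serial electron microscopy.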